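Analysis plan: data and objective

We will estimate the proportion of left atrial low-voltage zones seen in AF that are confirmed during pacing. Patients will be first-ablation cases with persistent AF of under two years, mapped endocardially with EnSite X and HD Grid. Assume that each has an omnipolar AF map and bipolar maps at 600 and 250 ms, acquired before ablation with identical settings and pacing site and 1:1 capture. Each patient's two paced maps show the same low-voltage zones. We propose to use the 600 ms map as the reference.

Rationale

The conventional analysis checks each AF zone against a slow-paced map, and its weakness is that it misses zones whose voltage is low only at faster rates. This matters when the slow map is the sole evidence for rejecting a zone, since in persistent AF most zones that are absent at 600 ms show up again at 250 ms. In this dataset, however, the two paced maps identify the same zones. Either reference would give each AF zone the same verdict, so the conventional analysis is appropriate.

Procedure

1. Before scoring, we will fix the matching rule. For this analysis, a match will mean that at least half of an AF zone's area is also low on the reference map.
2. We will remove the pulmonary veins and mitral annulus from the AF and 600 ms maps, using the same boundaries on each.
3. We will pair AF points with their nearest reference points, retaining pairs less than 3 mm apart along the atrial surface.
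4. We will outline the regions below 0.5 mV on both maps, and record the location and area of every AF zone.
5. For each AF zone, we will divide the area that is low on both maps by the zone's whole area, and apply the matching rule.
6. Matched zones will be reported as fixed. The remainder, which match at neither paced rate, will be reported as unconfirmed.
7. We will calculate the confirmed proportion as the number of fixed zones divided by the number of AF zones. Its 95% confidence interval will come from a bootstrap that resamples whole patients, since one patient may contribute several zones.

Reporting

We will present zone counts and areas for each patient, and state in the methods that the paced maps agreed. The analysis will proceed with the 600 ms map as its reference.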